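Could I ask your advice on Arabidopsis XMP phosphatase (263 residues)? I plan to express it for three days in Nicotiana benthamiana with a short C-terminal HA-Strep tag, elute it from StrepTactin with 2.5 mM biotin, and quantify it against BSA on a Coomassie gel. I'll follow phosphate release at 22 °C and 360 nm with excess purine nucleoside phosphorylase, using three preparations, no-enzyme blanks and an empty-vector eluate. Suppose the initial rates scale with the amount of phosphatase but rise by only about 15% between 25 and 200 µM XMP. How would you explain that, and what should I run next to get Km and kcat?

A nearly flat substrate response suggests that the enzyme is already close to saturation at 25 µM. For Michaelis-Menten kinetics, the ratio of the two rates is 8(Km + 25)/(Km + 200). Setting this to 1.15 gives a Km of roughly 4 µM, with the two concentrations supporting about 85% and 98% of Vmax.

A limiting coupling reaction could also flatten the response. However, the rates would then stop scaling with the amount of phosphatase. The observed proportionality and excess purine nucleoside phosphorylase argue against this, while the blanks and empty-vector eluate cover background phosphate release and host phosphatases.

The C-terminal tag could alter binding or turnover, but it would have to obstruct the active site or disturb folding appreciably. A short, flexible tag usually does neither, and an active enzyme with apparent micromolar Km gives no reason to suspect it. Even a modest effect on the constants would leave the saturation explanation intact, so retagging is not a prerequisite.

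The likeliest explanation is therefore ordinary saturation with a low micromolar Km. Next, measure initial rates at about 1, 2, 4, 8, 15, 25, 50 and 100 µM XMP, keeping Mg2+ and the coupling reagents constant. With the usual MESG substrate, 1 µM phosphate gives only about 0.011 absorbance units in a 1 cm cell, so use a stable baseline and enough dilution of the enzyme to capture the early slope. Where 10% conversion is too small to measure, fit full progress curves, allowing for product inhibition if needed. Fit the Michaelis-Menten equation directly, convert Vmax using a phosphate standard, and divide by the molar concentration of tagged enzyme to obtain kcat. That value assumes fully active protein and carries the uncertainty of the BSA calibration.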